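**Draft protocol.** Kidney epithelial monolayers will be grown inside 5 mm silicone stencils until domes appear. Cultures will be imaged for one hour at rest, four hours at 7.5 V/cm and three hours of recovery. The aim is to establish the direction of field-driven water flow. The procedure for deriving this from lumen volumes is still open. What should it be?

**Comments.** The input here can move the vessel as well as its contents. Whenever both happen, a volume change may reflect damage more than flow. These monolayers migrate in the field, probably breaching the dome rims, and the resulting deflation would be misread as outward transport.

With migration arrested, domes inflate instead. That evidence comes from one line and one inhibitor, so claim only a direction, obtained as follows.

1. Titrate the PI3K inhibitor LY294002 to stall flat monolayers, starting near 25 µM. At 50 µM, migration can reverse.
2. Remove the stencils, which can absorb drug. Preincubate for an hour and perfuse at the same concentration.
3. Run field and sham, each with and without inhibitor, tracking cells around every dome.
4. Set a motion limit from shams, blind to volume, and compare only domes below it.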